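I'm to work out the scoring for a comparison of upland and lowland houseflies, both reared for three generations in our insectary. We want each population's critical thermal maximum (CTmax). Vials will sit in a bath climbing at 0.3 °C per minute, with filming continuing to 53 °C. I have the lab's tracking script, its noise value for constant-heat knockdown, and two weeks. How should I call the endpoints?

The obvious worry is that field temperatures have acclimated the populations differently, but common rearing deals with that.

What bothers me is that the easy route uses an inherited noise value to find the last event in a long recording. Lose the weakest real events and the answer comes early. Admit one false event afterwards and it comes late. Which happens more depends on the recording conditions as well as the code.

Under constant heat, this kind of script can miss the final twitches by a wide margin. I might therefore expect low CTmax values, but with a borrowed threshold the likelier error on a ramp is upward. Artifacts in the warming bath probably outweigh the lost twitches. The evidence is from one setup, so I can't just subtract a constant. At our rate, a bubble five minutes after coma adds 1.5 °C, and a disturbance across the rack could make the populations look alike.

So I'll measure the bias for ramps in their own right. Dead flies will go all the way to 53 °C to give me a threshold, which I'll subtract from 15-second bins. I'll watch every endpoint that sits well past the fall in activity. I'll also record the last midline crossing, using the body centre for both software and observer. Finally, I'll score some flies from each population myself, calculate automated minus manual values, and test whether that difference departs from zero or depends on population.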